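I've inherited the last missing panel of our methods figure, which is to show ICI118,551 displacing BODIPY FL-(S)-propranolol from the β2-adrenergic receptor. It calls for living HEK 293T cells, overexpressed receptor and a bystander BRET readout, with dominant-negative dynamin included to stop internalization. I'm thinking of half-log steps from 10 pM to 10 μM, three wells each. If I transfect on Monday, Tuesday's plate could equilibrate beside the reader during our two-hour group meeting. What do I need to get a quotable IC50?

The plate has to spend those two hours on ice. In these cells at room temperature, low concentrations of ICI118,551 push the signal above the tracer-only level, even with the dynamin mutant present. Competition alone can only lower tracer binding, so I would be fitting a model that cannot describe my data. Cold incubation restores a regular one-site curve.

The inverse agonist might bring more receptor to the surface, free tracer from inside the cells, or shift receptors toward the luciferase. I don't need to choose among those explanations to plan the plate.

On Monday I'll transfect in suspension, at 80,000 cells per well in a white 96-well plate. Each well gets 0.2 μg receptor DNA, 0.01 μg membrane-targeted Gaussia luciferase (GLuc-PM) DNA and 0.05 μg dynamin2A-K44A DNA.

On Tuesday I'll wash the cells into modified Krebs–Ringer medium, pH 7.4, and add 300 nM tracer along with my dilution series. I must leave room for wells with tracer alone and wells with no tracer. After the two hours on ice, I'll add native coelenterazine to 5 μM and read at 27 °C through the 480/20 and 530/20 nm filters.

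For each well, R is the 530 reading divided by the 480 reading. The value I plot is:

100 × (R − R without tracer) / (R with tracer alone − R without tracer)

I'll fit those percentages to a one-site competition curve, expecting an IC50 near 10 nM, which sits comfortably within my range. Cold alters binding rates and affinity, so the legend will give the value as specific to this incubation.

I'm booking the reader for just after Tuesday's meeting, and the plate goes into a tray of ice before I walk in.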